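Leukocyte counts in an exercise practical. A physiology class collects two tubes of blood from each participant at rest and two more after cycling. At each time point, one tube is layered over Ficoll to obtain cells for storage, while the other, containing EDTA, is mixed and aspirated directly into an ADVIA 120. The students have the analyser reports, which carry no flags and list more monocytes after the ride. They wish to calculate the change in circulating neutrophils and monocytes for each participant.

A peroxidase-based differential is dependable only while neutrophils retain the myeloperoxidase by which they are recognised. Density separation and dextran sedimentation both cause some of this enzyme to escape, so that neutrophils in an isolated suspension can be mistaken for monocytes. Such suspensions require a baso-channel total together with a differential from microscopy or lineage markers.

In this practical, the reports come from the tube that was aspirated directly. Its cells never met the Ficoll, and the handling of the companion tube has no bearing on them. The automated differential can therefore be read in the ordinary way.

For each sample, multiply the total leukocyte concentration by the fraction of the cell type in question. A total of 7.0 × 10⁹ per litre with 8% monocytes, for example, corresponds to 0.56 × 10⁹ monocytes per litre. Subtract each participant's resting value from the value after cycling, and summarise these paired differences. Absolute counts are preferable because one percentage changes whenever another population does. With routine quality control satisfied, the monocyte rise is reported as measured.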